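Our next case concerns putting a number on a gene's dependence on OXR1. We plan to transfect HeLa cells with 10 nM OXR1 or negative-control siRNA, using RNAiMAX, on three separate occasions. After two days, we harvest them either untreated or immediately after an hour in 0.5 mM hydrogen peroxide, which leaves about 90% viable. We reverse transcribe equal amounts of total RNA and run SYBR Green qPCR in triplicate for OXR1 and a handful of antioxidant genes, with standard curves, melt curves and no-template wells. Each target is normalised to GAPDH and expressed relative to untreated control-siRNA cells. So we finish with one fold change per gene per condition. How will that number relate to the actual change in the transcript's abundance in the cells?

What I get from this calculation is the target's fold change divided by GAPDH's fold change, so I need to consider whether GAPDH mRNA moves. It would have to halve to create an apparent twofold induction, whereas a drift of 10 to 20% would matter only for marginal effects.

Peroxide gives me pause because GAPDH is a well-known oxidation target. That, however, involves the enzyme's active-site cysteine, which qPCR does not see. The transcript is abundant and has a half-life of many hours, so even stopping its transcription for the whole hour would lower it by roughly a tenth or less. With immediate harvest and 90% viability, I would not expect much RNA degradation or selective cell loss either.

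The knockdown has two days to act, so an indirect effect through growth or metabolism is more conceivable. Still, I see no particular reason for OXR1 loss to shift GAPDH substantially in already highly glycolytic HeLa cells, and the control siRNA accounts for transfection itself. The design also contains a check: because equal amounts of RNA are reverse transcribed, a twofold GAPDH change would appear as a consistent shift of about one cycle in its raw Ct. I expect those values to stay within a few tenths of a cycle across conditions.

I would therefore take each fold change as a good estimate of the actual change in that transcript's average abundance, with ordinary qPCR uncertainty of roughly 20 to 30%. A value of 0.5 means about half as much transcript as in untreated control-siRNA cells. To isolate the knockdown's effect under peroxide, I would divide the treated OXR1-siRNA value by the treated control-siRNA value.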